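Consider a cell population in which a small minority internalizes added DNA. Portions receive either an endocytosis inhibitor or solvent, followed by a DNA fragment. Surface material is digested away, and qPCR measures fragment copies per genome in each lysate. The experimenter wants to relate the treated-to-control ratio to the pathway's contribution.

Let a fraction f internalize one unit each, making the control signal f. Treatment leaves rf, but also makes a fraction d leaky, each admitting k units that escape digestion. Dividing rf + kd by f gives

R ≈ r + kd/f.

Rarity therefore magnifies damage: with f = 0.01 and k = 1, 10% leakage adds ten, overwhelming any inhibition. This model is untested, so check its terms for every drug and cell type, using fluorescent DNA for f and k and an impermeant dye for d. Interpret R only when kd/f is well below the expected decrease.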